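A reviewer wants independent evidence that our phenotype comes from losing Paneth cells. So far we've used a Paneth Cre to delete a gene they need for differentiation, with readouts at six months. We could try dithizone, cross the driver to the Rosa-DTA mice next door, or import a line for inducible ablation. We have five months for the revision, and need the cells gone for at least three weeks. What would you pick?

I'd cross to Rosa-DTA now. One cross gives you eight-week-olds in about three months, with sustained ablation independent of your gene. Check that it's the lox-stop-lox allele, use Cre-negative littermates, and confirm loss by lysozyme staining.

It shares your driver, but stray recombination should kill stem cells instead of leaving mutant crypts. Count goblet and endocrine cells in both models, starting now with your six-month knockouts, and check their villus epithelium for deletion. If yours is Defa4-Cre with floxed Atoh1, those lineages may also be gone from the small intestine by that age, even with a normal colon. If they are, your Paneth claim must rest on the DTA mice and validated young knockouts.

You can't reach six months, so include age-matched young knockouts, and ask for an extension now if the phenotype appears late.

Dithizone is too transient, and repeated dosing is toxic. Inducible ablation is better for excluding developmental effects, but import and breeding would probably use up your five months.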